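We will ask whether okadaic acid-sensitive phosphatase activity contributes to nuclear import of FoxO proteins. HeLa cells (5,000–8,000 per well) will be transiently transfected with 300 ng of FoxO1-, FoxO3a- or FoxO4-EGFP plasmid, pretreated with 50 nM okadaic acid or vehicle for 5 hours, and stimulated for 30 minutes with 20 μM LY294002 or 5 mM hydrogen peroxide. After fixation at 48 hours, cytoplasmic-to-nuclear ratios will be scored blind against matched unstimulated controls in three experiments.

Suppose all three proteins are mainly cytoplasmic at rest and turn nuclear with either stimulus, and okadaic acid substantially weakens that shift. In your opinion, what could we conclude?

A dose of 300 ng is generous for so few cells, so I would first consider whether tagged FoxO could swamp its regulators. Bright cells might contain roughly a micromolar, but 14-3-3 proteins are present at roughly tens of micromolar, and Akt and the phosphatases act catalytically. Your supposed result also tests this directly. Overwhelming Akt, 14-3-3 or export would leave FoxO nuclear at rest, while overwhelming dephosphorylation or import would prevent the 30-minute response. You see neither. Expression could alter the size of the inhibition, but is unlikely to create it when both groups receive the same transfection.

The inhibitor supply is ample. Roughly 100 μl at 50 nM contains 5 pmol, against perhaps 0.01 pmol of PP2A in the cells, and five hours allows for its slow entry. This exposure should favour PP2A and its relatives PP4 and PP6 over PP1, although it cannot distinguish among them. Incomplete inhibition would tend to understate their contribution.

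Five hours of okadaic acid can also round cells and raise baseline phosphorylation, including that of Akt. Distortion large enough to mimic a substantial block should be evident in the images and matched unstimulated wells. Increased upstream signalling could contribute, but it would still be a consequence of phosphatase inhibition, so it limits the mechanism you can claim without undermining your stated question.

I think you could conclude that okadaic acid-sensitive phosphatase activity contributes to the nuclear accumulation of all three tagged FoxO proteins in HeLa cells after either PI3K inhibition or peroxide. That fits dephosphorylation releasing FoxO from 14-3-3 and permitting import. The ratios measure the balance of import and export, so identifying the transport step, naming PP2A specifically or claiming that it acts directly on FoxO would take further experiments.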